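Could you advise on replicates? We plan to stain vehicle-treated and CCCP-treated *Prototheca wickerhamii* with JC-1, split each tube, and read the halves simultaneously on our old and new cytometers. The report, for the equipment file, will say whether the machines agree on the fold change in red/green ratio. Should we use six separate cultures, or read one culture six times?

A dye signal standing in for a physiological quantity always makes me pause, because its meaning can change between organisms. In this species CCCP, which should depolarize mitochondria, can raise the JC-1 ratio, for unknown reasons, and so look like hyperpolarization.

That only misleads someone who translates the ratio into potential. Your report compares two measurements of the same stained cells, and the machines should agree whichever way the ratio moves.

Use six separate cultures, so that the comparison covers ordinary variation between samples. Calculate the treated/vehicle fold change on each machine, plot each pair's difference against its mean, and compare the differences with a tolerance chosen beforehand.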